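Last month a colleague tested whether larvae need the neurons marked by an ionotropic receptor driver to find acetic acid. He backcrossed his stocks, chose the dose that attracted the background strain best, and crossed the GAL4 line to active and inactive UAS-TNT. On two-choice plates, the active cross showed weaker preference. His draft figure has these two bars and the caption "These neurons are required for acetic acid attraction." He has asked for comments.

**Review:** The figure needs a bar for active TNT without a driver. That strain can apparently reduce attraction unaided, even when backcrossed and tested at the best wild-type dose. If it scores as low as his silenced larvae, no role for the neurons has been shown. The evidence comes from propionic acid, so acetic acid needs its own check.

He should cross each TNT stock to the background strain and pilot both, plus driver/inactive, across a dilution series. He should then lock in the lowest dose giving robust, comparable attraction in all three.

At that dose, he should test all four genotypes together, each on about 20 plates of 50 larvae, scoring (odor − solvent)/(odor + solvent). Following a driver-by-TNT-form ANOVA, silenced larvae must differ post hoc from both driver/inactive and active alone. He should report (driver/active − driver/inactive) − (active alone − inactive alone) with its confidence interval, for that dose only. He should also check that an unrelated driver spares attraction and, ideally, test a receptor mutant.

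Until then, the caption should say only that the genotypes differ.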